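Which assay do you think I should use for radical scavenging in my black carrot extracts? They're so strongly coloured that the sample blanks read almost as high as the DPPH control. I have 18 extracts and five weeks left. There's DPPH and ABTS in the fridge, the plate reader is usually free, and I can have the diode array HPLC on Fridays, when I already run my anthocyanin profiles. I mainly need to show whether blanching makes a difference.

Use ABTS in the plate reader at 734 nm, where anthocyanins barely absorb. Their peak near 520 nm is what swamps your DPPH readings.

Leave 7 mM ABTS with 2.45 mM potassium persulfate (final concentrations) in the dark for 12 to 16 hours, then dilute to give a control absorbance of about 0.7. Add 190 µL to 10 µL of extract, at three dilutions in triplicate, and read at 30 minutes alongside Trolox standards and sample blanks. Use one buffer throughout, since the response depends on pH.

Put blanched and unblanched samples on the same plate and report Trolox equivalents per gram of dry carrot, as blanching changes water content. Keep Fridays for your profiles, which will show whether any difference tracks the anthocyanins.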